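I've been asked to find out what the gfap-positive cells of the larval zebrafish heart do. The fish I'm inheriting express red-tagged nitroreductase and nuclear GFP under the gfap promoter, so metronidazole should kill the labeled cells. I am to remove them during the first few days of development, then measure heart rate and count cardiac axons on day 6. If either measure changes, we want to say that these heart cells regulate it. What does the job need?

My first thought is a drug bath, but gfap is also active in the central nervous system. Nitroreductase turns metronidazole into something lethal to whichever cell contains the enzyme, so a bath would leave me unable to tell cardiac effects from neural ones.

In these larvae, injecting the drug into the caudal vein kills the cardiac cells and leaves no detectable retinal loss. The support for that sparing is a small amount of fluorescence data, from fish that may already have been chosen for their intact retinas. I'll therefore make screening part of the procedure for every animal.

1. I'll prepare 10 mM metronidazole and keep it away from light.
2. I'll inject it into the caudal vein on day 4, inside the window of 3 to 5 days postfertilization. Siblings get DMSO injections, so both groups experience the needle.
3. I'll measure the red signal in each heart and retina. A larva stays in only if its heart is dimmer than those of controls and its retina is unchanged.
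4. On day 6, I'll record heart rate and count cardiac axons. Removing these cells raises both, so that is the direction I expect.
5. In separate larvae, I'll laser-ablate the same cardiac cells on day 5 and score them on day 6. Their controls get the laser at gfap-negative sites in the heart.

The last step carries the conclusion. A normal retina doesn't tell me about the brain or spinal cord, but a matching laser phenotype shows that the effect needs neither drug toxicity nor ablation in the central nervous system. That holds whether injection really gives the heart more drug or retinal loss is simply harder to produce or see.

I'll book the injection rig for day 4 and the laser for day 5, and attribute to the cardiac cells the changes that appear in both groups.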